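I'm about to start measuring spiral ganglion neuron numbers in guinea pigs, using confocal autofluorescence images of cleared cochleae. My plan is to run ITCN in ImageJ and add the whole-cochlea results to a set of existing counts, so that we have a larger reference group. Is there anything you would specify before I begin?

Specify the UC Santa Barbara version of ITCN, with its threshold field set to 0.1. On average, that comes close to counting these images by hand. The identically named download from the ImageJ website shows no threshold setting and averages some 60% more neurons than a person finds, so mixing the two would create differences that look biological.

Establish the version and threshold behind your existing counts before pooling. Recount any from the website version with the Santa Barbara one at 0.1, then build your reference group from the matching counts.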